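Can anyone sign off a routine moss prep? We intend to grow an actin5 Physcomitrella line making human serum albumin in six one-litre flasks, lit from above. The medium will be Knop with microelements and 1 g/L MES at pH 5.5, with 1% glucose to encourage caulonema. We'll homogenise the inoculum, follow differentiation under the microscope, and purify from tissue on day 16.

Best answer: Not yet. You're steering by how the cells look, when what you need is a protein you won't measure until the end. Appearance can accompany high output under one treatment and low output under another, because the shape itself needn't be what drives production.

Caulonema is just such a sign. Auxin induces it and can increase actin5-driven product severalfold. Glucose induces it too, but at 1% can cost you over nine-tenths of the product in about two weeks, without significantly more tissue. Why they differ is unknown. Your microscope could report success while the prep fails.

Drop the glucose, and don't swap in sucrose, which also causes a late loss. Keep the remaining recipe, give three of your flasks 10 µM 1-naphthaleneacetic acid, and leave three untreated. Measure albumin and fresh weight on days 7, 11 and 16, then use the treatment and day giving the most albumin overall.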